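When you count vaccine-induced CD8+ T cells in tumors, tetramer staining can find fewer cells than a functional assay does. In dissociated mouse B16-F10 melanomas, ten days after adenoviral vaccination against the self antigen DCT, tetramer detects fewer DCT-specific cells than intracellular IFN-γ staining. Treating tetramer-positive cells as the total therefore understates the response and inflates the "functional fraction," making impaired cells look healthy.

The tumor responders in this model are impaired. Compared with those in blood or spleen, they are less sensitive to peptide, make less IFN-γ per cell, and less often produce TNF-α or degranulate. A likely explanation for the counting gap is that cells with sparse or low-affinity receptors bind tetramer poorly yet still respond to abundant peptide. Tumor dissociation could instead be harming the staining. To check your preparation, split a spleen between gentle and tumor-style processing, and improve the handling if the latter creates a gap.

Tetramer counting remains reasonable for blood in this model, where there is no shortfall. In tumors, a positive stain still confirms that specific cells are present and lets you describe those that bind tetramer.

In tumors from this model, expect the undercount and run both assays. For other tumors, antigens or time points, where the gap is not established, run both anyway if you have enough cells. An equal or higher tetramer count does not prove that tetramer finds every responder, because the assays can miss different cells.

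Split each sample into tetramer, peptide-stimulated and no-peptide aliquots. One workable protocol uses perfused tumors and 1 µg/mL peptide for five hours, with brefeldin A added after the first hour. Include CD3-low and CD8-low cells in your gates, because stimulated blood responders in this model are almost all dim for both markers. Subtract the no-peptide background. IFN-γ staining reduces the undercount, although it does not establish the true total.

One way to assess function is to compare IFN-γ intensity, TNF-α and CD107a among IFN-γ-positive cells from tumor, blood and spleen. Spleen is useful because blood responders in this model also make less cytokine than splenic ones. For peptide sensitivity, run tenfold dilutions, normalize each sample to its own 1 µg/mL response, and confirm that the curve plateaus.

Report the tetramer and IFN-γ counts side by side, and judge function from the responding cells themselves instead of dividing by the tetramer count.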